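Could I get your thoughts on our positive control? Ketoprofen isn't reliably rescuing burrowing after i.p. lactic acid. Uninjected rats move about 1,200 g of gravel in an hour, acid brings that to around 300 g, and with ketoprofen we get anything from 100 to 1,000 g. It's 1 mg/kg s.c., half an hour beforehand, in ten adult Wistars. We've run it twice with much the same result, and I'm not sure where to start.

My first suspicion is that 1 mg/kg is marginal against an acid challenge this strong. A 75% drop is a lot to reverse, and partial protection can give scattered results because rats tend either to dig properly or barely start. Try 3 mg/kg, and titrate the acid to roughly halve burrowing, piloting 0.56 to 1.8% at 1 ml/kg. Avoid going much higher with ketoprofen, since gut injury can occur around 5 mg/kg.

Before using more animals, plot each rat's two runs against each other as percentages of its own baseline. If the same rats fail twice, that suggests individual sensitivity or weak burrowers, so require three stable baselines above about 500 g. If different rats fail, suspect delivery. Some i.p. injections land in gut or fat, and a missed acid dose looks like rescue. Use one injector and film the first 20 minutes to check for stretching.

Also make sure the ketoprofen is fully dissolved, as the free acid dissolves poorly in saline. A veterinary injectable avoids that.

Next, run a weekly crossover of vehicle, 1 and 3 mg/kg before acid, plus vehicle-only and ketoprofen-only controls, since uninjected rats don't control for handling. Weigh the gravel at 30 minutes, because the acid wears off within the hour. If rescue remains patchy, try meloxicam at 1 mg/kg s.c.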